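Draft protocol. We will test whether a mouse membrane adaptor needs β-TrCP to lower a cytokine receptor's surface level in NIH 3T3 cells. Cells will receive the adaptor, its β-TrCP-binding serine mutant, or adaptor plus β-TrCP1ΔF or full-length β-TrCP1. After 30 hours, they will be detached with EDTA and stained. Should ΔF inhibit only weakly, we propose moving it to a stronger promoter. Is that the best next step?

Comments. The competitor binds the very residues that the mutation changes. Such treatments tend to agree, because each denies the site to whatever normally binds it, and more competitor simply makes one a better copy of the other.

Stronger ΔF expression might therefore match the serine mutant by excluding an unrelated partner, and the match would be misread as a ligase requirement. This is only a possibility for your adaptor. Even for Vpu and tetherin, where the issue is recognised, labs obtain differing results.

The draft can show motif dependence at most, however inert the full-length control. Replace the fallback with a check of the endogenous ligase:

1. Deplete both paralogs, separately and together, with independent siRNAs. Confirm protein loss and failure of a known β-TrCP-dependent process.
2. Within each condition, divide staining with the adaptor by staining without it. Report surviving activity only as "persists after knockdown".
3. Knock out both paralogs and compare wild-type adaptor with the mutant, with and without receptor add-back.
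4. Infer a ligase-independent motif role if wild type remains more active after knockout. Infer ligase dependence if it falls to the mutant's level and add-back rescues it.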